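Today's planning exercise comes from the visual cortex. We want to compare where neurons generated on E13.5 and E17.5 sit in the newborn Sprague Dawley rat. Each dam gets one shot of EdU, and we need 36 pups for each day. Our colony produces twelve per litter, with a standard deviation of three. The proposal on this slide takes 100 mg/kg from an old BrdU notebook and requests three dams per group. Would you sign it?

I would send it back, and the first number I would circle is the dose. Milligram for milligram, EdU is harsher than BrdU. Its damage unfolds over subsequent divisions, and anything beyond about 25 mg/kg may thin the litter before birth. Those twelve pups are therefore a doubtful promise, even in the E17.5 group.

So first, and most important, write in 25 mg/kg, and call the sperm-positive day E0.5. You give up very little, since even 10 mg/kg is easy to detect, and across that range litters are barely affected.

Second, if your sections look dim, work on the stain. For permeabilized 50 µm floating sections, start with PBS and add copper sulfate to 5 mM, THPTA to 1 mM, sodium ascorbate to 30 mM and fluorescent azide to 25 µM, in that order. Use it fresh for 30 minutes, with any in situ hybridization done beforehand.

Third, predict the treated litter, m, by multiplying twelve by the fraction retained. At our new dose, assume that fraction is about one. Anyone insisting on more EdU must measure it in a pilot, scoring lost litters as zero.

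Fourth, allow for chance. For about 95% assurance in each group, we want n × m − 1.645 × 3 × √n to reach 36, where n is the number of pregnant dams. Three get us only about 27, while four get us about 38. Each day needs independent litters, so we request eight.

Fifth, spread out the deliveries, because the evidence fixes neither the exact threshold nor the size of the loss. Hold the first births up against colony records, and check that E13.5 marks deep layers and E17.5 marks upper ones. If you see strong label but few pups, step down toward 10 mg/kg.

Finally, a normal head count doesn't prove that the labeled neurons are healthy. Mice, multiple injections and older offspring would each need their own checks.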